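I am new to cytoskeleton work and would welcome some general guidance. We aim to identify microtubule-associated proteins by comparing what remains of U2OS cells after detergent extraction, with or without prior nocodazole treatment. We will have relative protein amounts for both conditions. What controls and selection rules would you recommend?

Pair the measurements with microscopy, viewing candidates in treated and control cells both before and after extraction. Selecting only for loss overlooks dynein, dynactin, BICD2 and LIS1, which all increase in this preparation as tulubin goes down. The likely cause is a move to the nuclear envelope, although how much lodges elsewhere isn't settled.

Control loading with a histone and confirm depolymerisation with tubulin and EML4 or MAP4. Avoid dynein in both roles. Accept depleted proteins that localise to microtubules, and keep rising proteins and unchanged suspects in play until you have imaged them.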